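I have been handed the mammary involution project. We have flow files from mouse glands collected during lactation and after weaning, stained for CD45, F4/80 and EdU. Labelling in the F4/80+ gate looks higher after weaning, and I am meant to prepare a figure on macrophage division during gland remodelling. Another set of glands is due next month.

First I need to find out which cells took up the EdU. F4/80 also stains monocyte-derived dendritic cells, and a briskly cycling minority could supply most of the label. That seems to happen in cold-exposed brown fat, although the evidence is transcript-based and may not carry over to mammary gland.

Next month I will remove eosinophils and monocytes, gate CD64+MerTK+ macrophages, and find CD11c+MHCII+ dendritic cells among the rest, adding CD11b and CD209a for the monocyte-derived ones. The order matters because mammary macrophages can carry CD11c and MHCII too.

After a two-hour pulse, I will count each subset per gland and back-gate the EdU+ events. A subset's contribution is its share of the gate times its labelled fraction, divided by the whole gate's labelled fraction.

If labelling still rises with dendritic cells removed, I can say that macrophages divide more. The existing files cannot show that, so for now both their counts and their EdU values get the label "F4/80+ myeloid cells".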